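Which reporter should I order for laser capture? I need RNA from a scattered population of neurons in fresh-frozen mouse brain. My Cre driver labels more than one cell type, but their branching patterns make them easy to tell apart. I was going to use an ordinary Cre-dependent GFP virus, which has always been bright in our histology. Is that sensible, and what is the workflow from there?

Order Cre-dependent eNpHR3.0-YFP or ChR2-YFP, or borrow one from an optogenetics lab. No optogenetic stimulation is involved. The YFP is fused to a protein that crosses the membrane several times, so it still outlines somata and dendrites after drying, ethanol and xylene.

Your histology was presumably fixed. Without fixation, freezing and thawing damage membranes, and ordinary GFP disappears within seconds to minutes as sections air-dry, apparently through leakage. Farnesylated GFP fails too, and nuclear GFP cannot show branching.

1. Check the vector map. A 2A or IRES between the opsin and YFP leaves the YFP soluble.
2. Adjust the dose to label around 10% of cells, since dense labeling blends dendrites together.
3. Cut 10–12 µm sections and let them air-dry for five minutes.
4. Just before capture, give them 30 seconds each in 75%, 95% and 100% ethanol, followed by a minute in xylene.
5. Identify cells at about 40× and collect their somata before the signal bleaches.
6. Lyse each batch within about an hour and pool 100–300 somata on one extraction column. Expect 2–3 pg of RNA per soma, and use low-input amplification before qPCR.
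7. Collect unlabeled neighbors separately. Around tenfold enrichment of reporter mRNA in your targets is achievable, with some contamination from overlapping cells. Check cell-type markers too.
8. Assess RNA integrity on several thousand cells, because hundreds yield too little.

Run all of this unfixed on your own equipment first. The retention evidence is qualitative and limited to mouse dentate gyrus on glass and cultured cells. Separation of closely related subtypes is untested, and a functional opsin could affect your transcripts.

Anyone who needs only cell bodies should try their current tdTomato or EGFP before switching. Embed fresh without snap-freezing first, barely warm sections onto precooled slides, keep them frozen, then move rapidly through 70%, 95% and 100% ethanol and xylene. Look for distinct somata, as retention varies between labs.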